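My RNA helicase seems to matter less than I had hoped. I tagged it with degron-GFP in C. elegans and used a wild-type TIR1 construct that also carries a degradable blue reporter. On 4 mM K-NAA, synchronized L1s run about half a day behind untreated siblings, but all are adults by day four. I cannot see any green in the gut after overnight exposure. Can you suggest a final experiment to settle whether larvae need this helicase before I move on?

Run the strain on IAA and K-NAA side by side. A mild result on one does not tell you what the other will do. They can differ in the stage at which larvae stop, or in whether larvae stop at all, and the stronger compound depends on the target. Your dark gut does not resolve this, since GFP clearance does not predict the difference. The cause is unknown, although the cells that determine arrest may lie outside the tissue you imaged.

First, make four batches of medium. For 4 mM IAA, use 10 mL of a 400 mM stock in ethanol per liter. Its control gets 10 mL of ethanol per liter. The third batch contains 4 mM K-NAA, and the fourth has nothing added.

Next, plate at least 100 synchronized L1s per condition, and do the same with the TIR1-only parent, which should grow normally throughout. A strain known to arrest is a useful check on the plates, though its response says nothing about which auxin suits your helicase.

Wait at least two hours before imaging. Constructs with a degradable reporter like yours can need that long, where others take about half an hour. Examine epidermis, muscle and other tissues as well as gut.

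Then record stages and percent arrest daily through day four, so that delay is not counted as arrest. Mount the adults and examine their gonads, which can be abnormal even when growth finishes.

If IAA reproducibly arrests the tagged worms and the controls stay healthy, the helicase is required, whatever happens on K-NAA. If you see only a repeatable delay, report that delay. Reserve "no requirement detected" for normal development with verified depletion on both, and treat a negative with persistent or unmeasurable GFP as inconclusive. Too few proteins have been compared for me to give you odds. Before abandoning the project over a negative, check a null allele, because an invisible trace of helicase could be enough.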